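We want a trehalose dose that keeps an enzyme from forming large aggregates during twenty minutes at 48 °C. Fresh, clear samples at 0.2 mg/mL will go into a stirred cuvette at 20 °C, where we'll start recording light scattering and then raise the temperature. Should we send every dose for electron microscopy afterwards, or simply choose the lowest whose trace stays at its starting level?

Reading protection from a quiet signal can mislead when the signal stays quiet in ruined samples too. That happens in freeze-thaw screens. Protein aggregates before anyone is watching, an additive halts further growth, and the resulting flat trace passes for rescue. There, you have to measure how much protein sediments.

The deception depends on damage preceding the first reading. Your recording begins with clear, unstressed enzyme and continues through the heating. Large aggregates scatter far more strongly than the molecules that form them, so their appearance would lift the signal above a baseline that you have actually observed.

Choose from the traces, as microscopy would add little to this decision. Run the series alongside an additive-free sample, and take the lowest dose that holds the unheated baseline for the full twenty minutes.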